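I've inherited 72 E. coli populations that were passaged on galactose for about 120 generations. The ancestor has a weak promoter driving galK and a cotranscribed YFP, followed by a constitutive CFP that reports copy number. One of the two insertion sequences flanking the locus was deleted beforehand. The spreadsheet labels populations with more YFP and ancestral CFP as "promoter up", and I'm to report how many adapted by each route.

What does ancestral CFP actually tell me? Only that CFP wasn't amplified. Galactose rewards galK, so a duplication ending just short of CFP gets the full benefit. The deletion closed the commonest route, but duplications also form without repeats. They typically arise at 10^-6 to 10^-2 per cell per generation, against about 10^-10 for a given substitution, so even unusually rare ones can compete. Much of "promoter up" could be amplification. I need to count galK itself.

First I'll streak each candidate population and pick a bright colony and an ancestral-looking one. I'll keep unselected growth short, since arrays collapse quickly.

The deciding measurement is qPCR of galK against a distant single-copy locus. ΔCt is galK Ct minus reference Ct, and ΔΔCt is the clone's ΔCt minus the ancestor's. Provided both efficiencies are near 100%, copy number is 2^(−ΔΔCt). Replicates of the ancestor will set the single-copy range.

I'll sequence the promoter in those same clones. Then I'll read YFP in nonselective medium, so growth differences don't distort it, subtract background, and divide the fold increase by copy number. Extra copies with a ratio near one mean amplification alone, while a clearly higher ratio suggests a mutation as well. A bright clone with one copy and an ancestral promoter stays unassigned until I've looked further upstream and for trans-acting changes.

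To confirm the calls, I'll rebuild promoter mutations in the ancestor and sequence the duplication junctions, because qPCR and color only imply the boundaries.

I also want a curve of growth against inducible galK expression in our medium. An early plateau would mean amplification can suffice and hold back promoter mutants, whereas higher demand allows both together. That expectation rests on short-term evolution at one locus, so the proportions I report must come from our own clones.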